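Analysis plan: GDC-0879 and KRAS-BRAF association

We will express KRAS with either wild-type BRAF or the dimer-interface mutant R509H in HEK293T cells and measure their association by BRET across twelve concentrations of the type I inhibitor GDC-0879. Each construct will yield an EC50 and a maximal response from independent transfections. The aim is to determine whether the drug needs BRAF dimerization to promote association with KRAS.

The conventional analysis would read a rightward shift in the mutant as dimer dependence. However, R509H itself weakens binding of representative type I inhibitors to purified kinase domain about four- to sevenfold, which can exaggerate that dependence. How much of the cellular shift this explains is unknown, so we will validate the mutant before interpreting it.

1. We will assemble time-resolved FRET assays for each protein with 50 nM His-tagged kinase domain, 2 nM europium anti-His antibody and 60 nM Alexa Fluor 647 ATP-site tracer. The buffer will contain 50 mM HEPES pH 7.5, 100 mM NaCl, 3 mM DTT, 10 mM MgCl2, 1 mM EDTA and 0.01% Brij-35.
2. We will titrate GDC-0879, incubate for one hour at room temperature, excite at 340 nm and record the 665/615 nm ratio. After subtracting antibody-plus-tracer blanks and normalizing to vehicle, we will fit four-parameter curves.
3. If an IC50 lies near the protein concentration, we will repeat with less protein, since different affinities can look alike under those conditions.
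4. We will measure tracer Kd separately for each protein and, with little ligand depletion, calculate Ki = IC50 / (1 + [tracer]/Kd).
5. We will measure dimerization by BRET between membrane-targeted kinase domains after two hours of drug at 37 °C. Both variants will receive the same doses used for KRAS association.
6. If mutant binding is weaker, we will first try doses confirmed to saturate both proteins in cells, and then another compound or mutant, validated in the same way.

Interpretation will require both preserved binding and elimination of drug-induced dimers. When both hold, lost KRAS association will support dependence, and retained association will support independence. Persistent dimers will make the test inconclusive. If no pairing qualifies, we will report the response curves and state that the dimerization requirement remains unresolved.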